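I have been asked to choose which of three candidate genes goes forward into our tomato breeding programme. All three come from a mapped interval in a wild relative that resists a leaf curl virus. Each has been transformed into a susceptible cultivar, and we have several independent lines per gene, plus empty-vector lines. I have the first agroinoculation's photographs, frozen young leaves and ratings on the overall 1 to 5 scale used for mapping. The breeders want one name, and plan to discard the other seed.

Before anything is discarded, I need to know what those ratings hide. One gene may supply only part of the wild parent's protection. It could cut virus tenfold and keep leaves green while they curl as much as ever. Curling would then set the overall rating, and I would throw away the right gene.

So my main job is to give each symptom its own score and ask whether it improves on the susceptible controls.

1. I will look back at the mapping data. Resistant homozygotes that were sicker than the donor would predict incomplete protection, and intermediate heterozygotes would suggest a dosage effect.
2. I will score yellowing, curling and stunting blind, against mocks of the same line: 1 absent, 2 faint, 3 clear (on at least two leaves for leaf symptoms), 4 widespread, 5 severe throughout. I will take neither a sum nor a maximum.
3. The photographs give me a first look. For the repeat, I will name the informative symptom beforehand and score ten plants per line at about 10, 14 and 28 days, following the controls' pace, since differences can fade.
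4. Each line gets a Mann–Whitney test against empty-vector plants for each symptom, corrected for multiple comparisons.
5. I will run qPCR on young leaves, divide control load by line load, and see which symptoms track that fold reduction.
6. A gene qualifies if independent lines reproducibly have less virus and at least one milder symptom. Remaining symptoms mean incomplete protection. Milder disease at unchanged load suggests tolerance.

I will confirm any winner by bombardment, in case it merely obstructs Agrobacterium, and check splice isoform and protein accumulation before rejecting the others. The evidence for symptoms splitting this way comes from one gene, host and virus, so our tomatoes must show me which one responds. Until then, we keep all the seed.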